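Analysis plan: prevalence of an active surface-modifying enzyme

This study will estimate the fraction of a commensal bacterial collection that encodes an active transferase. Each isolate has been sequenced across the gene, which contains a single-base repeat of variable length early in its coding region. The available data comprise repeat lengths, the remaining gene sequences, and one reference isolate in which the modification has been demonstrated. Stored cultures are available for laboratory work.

Conventional scoring calls every in-frame length ON, overlooking that an added or missing amino acid may inactivate the enzyme. Since evidence for this involves only one enzyme, we will presume neither outcome. Reference-identical alleles will be ON, early frameshifts OFF, and other in-frame lengths unresolved. With A isolates ON and U unresolved among N, we will report A/N to (A + U)/N. An unresolved length will be reclassified only after consistent modification assays in several independent isolates, with active and frameshifted controls, rechecked lengths and the acceptor molecule confirmed present.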